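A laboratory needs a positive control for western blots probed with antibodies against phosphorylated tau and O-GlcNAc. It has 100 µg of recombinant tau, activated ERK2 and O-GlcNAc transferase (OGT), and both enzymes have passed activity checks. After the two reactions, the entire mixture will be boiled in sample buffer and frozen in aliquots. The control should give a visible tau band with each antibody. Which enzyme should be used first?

Most people would start with the kinase, since heavily phosphorylated tau accepts somewhat more sugar from OGT. That is a sound choice for this control.

The order causes trouble when a preparation relies on reversed-phase HPLC to raise its O-GlcNAc content. A C8 column enriches glycosylated tau while it is unphosphorylated, but gives no detectable enrichment afterward, probably because the many phosphoforms hide the sugar's small retention shift. Such preparations must be glycosylated and enriched before the kinase is added. Here, however, the entire mixture goes into sample buffer. No fractions are selected, so there is no separation to lose.

Incubate the tau at 100 µM with ERK2 and Mg-ATP for five hours at 37°C. Heat at 75°C for 15 minutes, centrifuge, then desalt and lyophilize the supernatant. Redissolve it in a small volume with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6, and leave it for three days at 31°C. Boil and aliquot as planned. Run unmodified tau alongside it to confirm that both signals depend on modification.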